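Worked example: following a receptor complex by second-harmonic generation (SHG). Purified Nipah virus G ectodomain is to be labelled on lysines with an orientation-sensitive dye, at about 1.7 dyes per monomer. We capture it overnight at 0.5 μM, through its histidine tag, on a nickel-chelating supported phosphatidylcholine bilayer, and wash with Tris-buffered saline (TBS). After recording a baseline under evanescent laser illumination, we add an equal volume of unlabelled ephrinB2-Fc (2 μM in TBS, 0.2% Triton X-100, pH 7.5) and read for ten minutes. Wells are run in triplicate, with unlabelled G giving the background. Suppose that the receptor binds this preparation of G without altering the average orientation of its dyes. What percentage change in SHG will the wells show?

Let's start with where the signal comes from. SHG requires net polar order, which our dyes have only because G is tethered to a flat bilayer. Intensity scales roughly with the square of the number of oriented dyes, multiplied by an orientation factor. If both stay constant, we expect no change. We have been told that binding leaves orientation alone, so we need to ask whether the number survives the addition.

Could the added solution disturb the surface? The protein itself is an unlikely culprit: 1 μM ephrinB2-Fc barely changes the refractive index and, being unlabelled, contributes little SHG. Halving the volume fraction of the original buffer does not dilute a tethered layer either, and slow loss of His-tagged protein should give only modest drift over ten minutes.

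But we are also adding Triton X-100. Mixing equal volumes leaves 0.1%, or about 1.6 mM, against a critical micelle concentration of roughly 0.25 mM. We are therefore six or seven times above that threshold, with only a single bilayer's worth of lipid to soak up detergent. A fluid phosphatidylcholine bilayer should dissolve within seconds to minutes. The nickel lipids and their attached G then leave in micelles, tumble randomly and stop generating coherent SHG. Even if 30% remained oriented on the glass, we would keep only roughly 9% of the dye signal. The unlabelled G wells cannot correct for this, because they have no dye signal to lose.

So we should expect a collapse towards background, roughly a 90 to 100% fall in background-subtracted SHG, even though the receptor causes no reorientation. Adding the Triton buffer alone should produce the same fall. To obtain the near-zero change that our supposition implies, we need ephrinB2-Fc in detergent-free TBS matched to the wells, with a buffer-only addition alongside.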